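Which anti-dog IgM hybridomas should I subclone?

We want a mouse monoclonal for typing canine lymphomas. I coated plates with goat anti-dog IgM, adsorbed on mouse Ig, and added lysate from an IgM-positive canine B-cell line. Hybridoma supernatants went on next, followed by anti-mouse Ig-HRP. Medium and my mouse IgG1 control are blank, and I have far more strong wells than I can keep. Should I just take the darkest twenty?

Best answer: Don't rank them yet, because some may be dark simply from secreting IgM. Mouse Ig adsorbents are mostly IgG, so they can leave behind goat antibodies against μ-chain epitopes shared between species. Your coat would then catch any mouse IgM, and neither of your controls would show it.

Run irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without lysate, including uncoated, blocked wells. An IgM signal that needs the coat but no lysate means cross-capture. The evidence comes from limited experience with anti-human serum, so this check matters for your lot.

Rescreen with protein G-HRP, which ignores IgM. Coat those plates with F(ab')2 capture antibody, since protein G binds intact goat IgG. Keep your original assay alongside, because protein G can miss weak IgG hits.

Subclone wells that are positive with both detectors and need lysate. Isotype those positive only with anti-mouse Ig, and test any IgM you want on directly coated dog IgM. Finally, confirm your choices on purified antigen and on IgM-positive and IgM-negative cells.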